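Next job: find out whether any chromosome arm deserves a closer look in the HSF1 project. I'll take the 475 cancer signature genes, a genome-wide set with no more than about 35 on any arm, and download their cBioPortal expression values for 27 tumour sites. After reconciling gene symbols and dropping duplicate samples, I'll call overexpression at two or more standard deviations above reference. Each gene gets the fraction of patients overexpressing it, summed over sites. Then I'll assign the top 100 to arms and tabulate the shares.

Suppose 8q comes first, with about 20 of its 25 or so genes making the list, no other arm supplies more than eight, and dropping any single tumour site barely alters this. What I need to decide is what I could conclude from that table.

My first question is whether 8q could win just by having more genes in the signature. I'm selecting 100 of 475, or about 21%, so its 25 genes should supply roughly five, give or take two. I see 20. To expect that from gene count alone, I'd need about 95 genes on the arm, and even the largest, with 35, should supply only seven or so. That fits the other arms' maximum of eight but comes nowhere near explaining 8q. Dropping sites also shows that no single tumour type carries the result.

Next I wonder whether these are 20 separate events. They probably aren't, because 8q is commonly gained in tumours, and one gain can raise many neighbouring transcripts together. That would explain the clustering while leaving it real, although it limits what I can say about regulation, since HSF1 and MYC both lie on 8q.

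I can conclude that 8q deserves the closer look. It holds about 5% of the signature but 20% of the top 100, a nearly fourfold enrichment, with 80% of its genes qualifying against about 18% elsewhere. The table doesn't establish that HSF1 drives this, so I'd next compare expression with copy number in the same patients.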